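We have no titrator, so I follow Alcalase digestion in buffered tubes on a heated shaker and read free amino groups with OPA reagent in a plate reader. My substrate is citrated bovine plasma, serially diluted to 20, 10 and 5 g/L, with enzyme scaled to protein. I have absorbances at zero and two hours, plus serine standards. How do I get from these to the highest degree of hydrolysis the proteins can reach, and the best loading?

Your plate describes plasma with its small solutes still present. These can reduce measured cleavage by around a third even in your weakest tube, and a time-zero blank cannot correct for bonds that were never cut.

Start again by dialysing plasma against cold distilled water through a membrane of about 14 kDa, saving some undialysed. Continue the water changes until conductivity remains at approximately 1 µS/cm. Requantify protein, as its concentration will have moved, and only then prepare the dilutions and enzyme doses. Run both stocks side by side in identical buffer, checking that pH holds at 20 g/L.

Use your standards to convert absorbance to meq of amino groups per gram of protein. The degree of hydrolysis (%) is then 100 × (final value − initial value) / 8.3.

Read the proteins' attainable cleavage from the dialysed series, and attribute a loading effect to protein only if it persists there. Choose your operating loading from whichever stock you will use routinely. The expected loss comes from limited evidence, so let your paired tubes establish its size in your buffer.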